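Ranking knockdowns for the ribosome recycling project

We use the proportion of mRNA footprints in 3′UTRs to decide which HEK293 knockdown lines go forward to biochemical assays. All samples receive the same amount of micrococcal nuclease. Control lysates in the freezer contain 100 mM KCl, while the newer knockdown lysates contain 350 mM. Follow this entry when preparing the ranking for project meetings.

1. Bring all lysates to the same salt concentration before digesting. High salt does not wash out 3′UTR footprints. Their share tends to be greater at 350 mM, which could mimic defective recycling.
2. Titrate the nuclease and match samples by gradient profile and footprint length, because heavier digestion preferentially removes these fragments.
3. Digest one control at both salt concentrations to measure the effect locally, since other laboratories' experience is mixed.
4. Rank lines by their increase over equally digested, same-buffer controls, so that preparation differences do not choose the hits.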